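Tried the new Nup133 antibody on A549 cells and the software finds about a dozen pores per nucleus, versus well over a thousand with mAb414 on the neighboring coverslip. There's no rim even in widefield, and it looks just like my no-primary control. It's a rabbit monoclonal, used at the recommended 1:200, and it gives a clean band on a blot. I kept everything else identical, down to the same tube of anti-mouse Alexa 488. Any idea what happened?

Your secondary is the wrong species. The Nup133 antibody is rabbit, so the anti-mouse Alexa 488 that works for mAb414 won't detect it. Those dozen spots are background, just like your no-primary control.

1. Repeat with a cross-adsorbed anti-rabbit Alexa 488 at about 1:500 for an hour at room temperature, keeping the primary at 1:200.
2. Include a no-primary control with the new secondary.
3. Check for a nuclear rim in widefield before counting.

You may be able to rescue the existing coverslip if it's in buffer or non-hardening mountant. Float it off in PBS, wash three times, reblock and add the anti-rabbit, since the primary should still be bound.

If there's still no rim, the epitope may be masked, as a clean blot doesn't guarantee staining in fixed cells. Try 1:50 to 1:100, comparing methanol fixation (10 minutes at -20°C) with a 30 to 60 second pre-extraction in 0.2% Triton before formaldehyde. If both fail, switch to an antibody validated for immunofluorescence.

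Once it works, co-stain with mAb414 and a cross-adsorbed anti-mouse 568 to confirm that the spots are pores.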